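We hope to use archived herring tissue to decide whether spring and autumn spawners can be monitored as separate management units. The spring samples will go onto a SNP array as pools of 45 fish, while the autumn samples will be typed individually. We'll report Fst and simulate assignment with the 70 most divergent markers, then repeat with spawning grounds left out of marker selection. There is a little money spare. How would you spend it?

Genotype one or two spring pools fish by fish, and compare pooled with individual Fst against the same autumn sample. Pooling can exaggerate separation, even at reserved grounds.

If pooled Fst is no higher, proceed as planned. Otherwise, report the gap and try this unvalidated but practical safeguard. Move spring frequencies of 0 and 1 to 0.025 and 0.975, then shift all spring frequencies toward autumn's until simulated panel Fst drops by at least that gap.

Accept the panel if assignment passes both ways. If it passes only unshifted, type the remaining spring fish individually and reassess.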